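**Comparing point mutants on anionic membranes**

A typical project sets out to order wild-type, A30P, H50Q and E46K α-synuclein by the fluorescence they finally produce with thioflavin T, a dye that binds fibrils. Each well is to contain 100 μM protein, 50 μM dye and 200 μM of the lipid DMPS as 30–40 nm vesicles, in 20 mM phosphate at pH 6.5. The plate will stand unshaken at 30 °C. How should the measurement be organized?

The natural choice is to stop once the curves look level and compare their heights. In this system, that gives the wrong order. Wild type levels off within a day. H50Q begins low and climbs to roughly 30 times the wild-type signal by 100 h. E46K pauses on false plateaus and is still below wild type at 100 h, but gives roughly 50 or more times its signal at 400 h. A30P is also slow, yet remains below wild type at 400 h. An early low curve therefore does not tell you where a variant will finish. What triggers the surges is an open question.

1. Lay out all four proteins on one nonbinding plate, in triplicate, with and without lipid. E46K doubles as the positive control for a late rise, and the lipid-free wells should stay flat. Include 0.01% sodium azide and seal with foil.
2. Check detector headroom, because saturation also flattens a curve. As a first setting, try placing the wild-type plateau below 1% of full scale.
3. Read every 20 minutes for 400 h, and tabulate the order at 40, 100, 200 and 400 h. Do not economize here, since stopping at 200 h forfeits about nine-tenths of the E46K signal.
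4. For yield, measure the remaining soluble protein, as brightness alone does not give fibril mass. For structure, record a starting circular dichroism spectrum, then add spectra and electron microscopy at 200, 400 and 600 h.
5. After any late rise, check well volume, protein integrity and the presence of fibrils. Correct any fault and repeat. If all is sound, confirm with an independent protein preparation and carry future runs past the last transition.
6. If only the control rises late, future dye runs on the other samples can end at their plateaus. If nothing does, troubleshoot and repeat.

Since even this duration does not prove completion, report the result as the ranking at 400 h.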